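A treatment tested only against its absence is credited with everything that comes with it. Overproducing an enzyme in fruit fly clock cells may shift activity between day and night, for example, but unrelated proteins can too, possibly by burdening the cells. Parental controls, making no extra protein, conceal this.

Similarly, plant cuttings shaken with a chromosome-doubling drug may owe some doubled shoots to the procedure, perhaps because it stresses them. Cuttings shaken with solvent alone expose that background. In both fields, the useful control keeps the accompaniments and drops only the feature being tested.

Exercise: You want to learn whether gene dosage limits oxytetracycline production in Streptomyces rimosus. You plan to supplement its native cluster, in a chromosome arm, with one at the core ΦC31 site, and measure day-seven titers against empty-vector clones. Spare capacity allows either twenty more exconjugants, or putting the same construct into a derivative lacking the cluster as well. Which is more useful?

Solution: The added copy brings a new location with it, and more clones would only repeat that pairing. Copy number is the counterpart of the enzyme's identity or the drug, while location is that of the burden or the shaking. Any benefit of location would be misread as evidence for dosage.

Choose the second option, which keeps the location and drops the extra copy. One relocated cluster can match two copies, or give no gain, and since labs' findings differ, each background needs testing. Confirm that the deletion strain makes nothing, verify single integration, and ferment several clones of each type together. If the relocated strain matches the empty vector and two copies exceed both, infer dosage. If it matches two copies, relocation suffices, although precursor supply might cap both. If it falls between, report that both probably contribute.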